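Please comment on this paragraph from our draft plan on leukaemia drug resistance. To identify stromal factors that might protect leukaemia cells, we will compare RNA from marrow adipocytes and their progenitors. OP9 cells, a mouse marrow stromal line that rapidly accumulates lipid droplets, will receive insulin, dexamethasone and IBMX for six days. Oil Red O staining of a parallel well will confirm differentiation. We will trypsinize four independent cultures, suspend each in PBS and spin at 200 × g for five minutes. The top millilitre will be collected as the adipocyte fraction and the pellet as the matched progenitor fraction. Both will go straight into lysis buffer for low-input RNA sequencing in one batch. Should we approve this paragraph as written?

The induction cocktail and six-day period are reasonable for OP9 cells, and four independent cultures sequenced together should reveal large expression differences. Trypsinization may induce stress transcripts, but both fractions share that exposure. None of these points warrants rejection.

The separation needs closer thought. Flotation comes from work on adipose tissue, where a mature adipocyte is almost entirely one lipid droplet. With fat at about 0.92 g/mL and the rest of a cell near 1.06, lipid must occupy roughly two fifths of the cell's volume before it rises in PBS. General knowledge of cultured adipocytes suggests that six-day OP9 cells will have multiple small droplets and substantial cytoplasm, so many, probably most, will sink despite having differentiated.

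Oil Red O cannot settle this, because it demonstrates lipid without demonstrating buoyancy. A strongly stained well is compatible with a top millilitre containing mainly free droplets, debris and a few unusually fatty cells, while the supposed progenitor pellet holds most of the adipocytes. Immediate lysis would conceal the failure, and low-input amplification could still produce convincing libraries from stray cells and released RNA. Real adipocyte factors might then appear unchanged, or even enriched in progenitors.

A denser medium could improve recovery, but would need calibration. Sorting on lipid content avoids the dependence on buoyancy altogether. Even then, lipid-poor cells exposed to the cocktail for six days may be partly committed or unresponsive, so they cannot simply be assumed to be progenitors.

The paragraph should not be approved as written. The extent of mixing is unmeasured, but it is likely to be enough to undermine the comparison. The spin separation should be replaced by gentle, wide-nozzle sorting of live, nucleated cells into lipid-high and lipid-low fractions using a neutral lipid dye, with an aliquot of each examined microscopically for intact cells of the expected type before lysis. The revised text should describe the comparison as adipocytes versus lipid-poor cells from the same induced cultures.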